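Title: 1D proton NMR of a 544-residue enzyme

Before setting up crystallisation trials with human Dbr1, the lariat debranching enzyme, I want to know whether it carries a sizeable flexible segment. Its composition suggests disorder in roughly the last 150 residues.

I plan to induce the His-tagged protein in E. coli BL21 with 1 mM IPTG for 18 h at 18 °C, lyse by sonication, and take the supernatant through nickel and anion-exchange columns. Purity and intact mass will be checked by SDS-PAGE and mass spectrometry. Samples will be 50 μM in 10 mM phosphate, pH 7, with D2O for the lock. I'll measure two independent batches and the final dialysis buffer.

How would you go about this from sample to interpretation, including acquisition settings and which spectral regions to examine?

A false negative could arise despite clean gels, correct mass and a blank buffer, because exposed amides exchange with water at pH 7 and presaturation erases their signals. Cooling and avoiding presaturation limit this, while carbon-bound protons provide an unaffected check.

A false positive could come from the flexible His tag. However, its roughly 10–20 residues would supply only about a tenth of the intensity expected from 150, so it matters only if the sharp signal is weak.

The plan should work. Use about 550 μl with 5–10% D2O and DSS, at 600 MHz or above, preferably with a cryoprobe. Acquire at 15 °C using excitation sculpting with water flip-back, a 16 ppm width, 1 s acquisition, a 1.5 s delay and roughly 512–1,024 scans. Repeat with a 30–50 ms CPMG filter to suppress the core, and compare with the buffer.

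A long flexible segment should give intense, narrow signals at 7.9–8.6 ppm and at random-coil aliphatic positions, including methyls near 0.9 ppm, with the aliphatic signals surviving filtering. Broad amides beyond 8.8 ppm and methyls below 0.5 ppm indicate a folded core. Both patterns in both batches would support sizeable disorder, although locating it at the C-terminus requires a truncation or limited proteolysis.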